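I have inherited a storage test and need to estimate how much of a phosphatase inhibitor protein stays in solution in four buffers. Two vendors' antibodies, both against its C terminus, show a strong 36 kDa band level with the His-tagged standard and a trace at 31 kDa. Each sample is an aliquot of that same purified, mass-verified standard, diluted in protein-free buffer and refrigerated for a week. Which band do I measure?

These samples contain the purified standard itself. I would distrust matching antibodies and matching positions in a lysate, where overlapping immunogens can lead both antibodies to an abundant unrelated protein, and a tag can lift the standard above the native target. My tubes have no cellular background to supply such a protein, and sample and standard carry the same tag, so they should run together. I will measure the 36 kDa band within the linear range against freshly thawed standard, leaving the smaller trace out of my total for intact protein.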